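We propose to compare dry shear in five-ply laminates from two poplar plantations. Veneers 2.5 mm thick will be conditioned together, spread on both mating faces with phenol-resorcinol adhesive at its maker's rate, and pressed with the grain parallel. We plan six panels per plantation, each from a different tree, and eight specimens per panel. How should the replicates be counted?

Review: Unequal moisture would be the obvious objection, but conditioning the veneers together answers it.

Treating both sides of a joint is a habit whose value depends on the binder, and it may not transfer to one that makes the substrate itself do the sticking. Poplar bonded with citric acid alone delaminates severely when two fully coated faces meet, for unknown reasons, and needs one bare face per joint. Your adhesive, however, cures into a resin layer of its own, and double spreading is established practice for it.

The one-face rule for citric acid therefore doesn't apply. Spread both faces as proposed, average the eight specimens from each panel, and compare the plantations with six replicates each.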